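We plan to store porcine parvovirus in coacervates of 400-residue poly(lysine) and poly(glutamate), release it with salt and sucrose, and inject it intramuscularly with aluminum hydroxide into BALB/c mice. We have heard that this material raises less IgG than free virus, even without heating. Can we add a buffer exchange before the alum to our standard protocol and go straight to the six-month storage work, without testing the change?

1. Test the change in an unheated immunization first. The IgG deficit is real, but buffer exchange is only a remedy worth trying. The release solution, polypeptides or leftover droplets could each be responsible, and recovered infectivity cannot show that the response is restored.

2. Compare exchanged and unexchanged material with free virus in buffer and free virus in release solution. That last group isolates the effect of salt and sucrose. Match antigen and alum doses, and include a polypeptide-only control.

3. Examine both coacervate preparations by microscopy at injection concentration, because droplets can survive release and may re-form as the salt falls.

4. Titrate sera by ELISA against native virus. To size any remaining gap, divide each coacervate group's geometric mean titer by each free-virus group's, with confidence intervals.

5. Pursue exchange if release solution alone lowers IgG or adsorption to alum. Otherwise, try removing the polypeptides before adding alum, measuring antigen loss so that doses stay matched.

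Adopt the change only after the antibody response confirms that it works.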